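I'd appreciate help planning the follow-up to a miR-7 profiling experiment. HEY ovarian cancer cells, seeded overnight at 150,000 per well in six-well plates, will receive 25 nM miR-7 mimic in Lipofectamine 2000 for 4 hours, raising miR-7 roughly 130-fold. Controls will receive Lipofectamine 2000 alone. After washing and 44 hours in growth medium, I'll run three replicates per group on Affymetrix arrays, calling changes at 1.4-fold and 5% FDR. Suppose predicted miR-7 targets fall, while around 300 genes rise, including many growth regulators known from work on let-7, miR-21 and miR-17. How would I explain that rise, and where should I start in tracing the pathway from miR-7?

The obvious reading is that miR-7 silences one or more repressors, releasing the 300 genes downstream. There is time for that in 48 hours, and you would normally start by looking for transcriptional repressors among the falling targets.

However, the link to let-7, miR-21 and miR-17 makes me suspect competition. MicroRNAs share a limited supply of Argonaute, and 25 nM mimic can take up enough of it to weaken repression by the cell's own microRNAs. Their targets then rise, often modestly, but some by enough to pass 1.4-fold. The 130-fold increase doesn't tell you how much mimic is loaded, but your Lipofectamine-only cells face no competition at all, so any such effect will be scored as a response to miR-7.

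Check whether the rising genes are enriched for 3′ UTR seed sites of microRNAs abundant in HEY cells, compared with unchanged genes matched for expression and UTR length. Add a non-targeting duplex that loads into Argonaute and a seed-mutant miR-7, both at 25 nM, and titrate the mimic down to about 1 nM. Genes that also rise with the control duplexes are not specific to miR-7.

Competition is the leading explanation for this pattern, although some true downstream effects may be mixed in. Start with those controls, and trace a pathway only for genes whose rise requires the miR-7 seed.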